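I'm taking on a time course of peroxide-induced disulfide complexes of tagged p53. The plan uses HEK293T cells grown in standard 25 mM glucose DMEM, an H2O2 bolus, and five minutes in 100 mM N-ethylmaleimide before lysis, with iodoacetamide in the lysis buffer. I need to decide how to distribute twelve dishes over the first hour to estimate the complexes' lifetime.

The obvious fear is oxidation in the lysate, but the two thiol blockers cover that. What the plan passes over is how the cells are fed beforehand, which can establish a state that controls their response to a challenge. Probiotic E. coli illustrate this: serum can kill a strain raised in rich broth yet let it multiply after minimal medium, and no one knows why.

My rich broth is the DMEM. From the little evidence there is, p53 barely forms detectable peroxide-induced complexes at this glucose level, probably because NADPH-dependent systems keep clearing them. Every time point could be blank, however cleverly spaced.

Before allocating dishes, I'll adapt cells to 5.6 mM glucose and treat them in it too, since PBS at exposure alone doesn't work. A pilot will compare overnight with several days, including high-glucose and untreated cultures and a 15-minute, 200 µM diamide control. If bands appear, I'll start with duplicate low-glucose dishes at 0, 5, 10, 15, 30 and 60 minutes.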